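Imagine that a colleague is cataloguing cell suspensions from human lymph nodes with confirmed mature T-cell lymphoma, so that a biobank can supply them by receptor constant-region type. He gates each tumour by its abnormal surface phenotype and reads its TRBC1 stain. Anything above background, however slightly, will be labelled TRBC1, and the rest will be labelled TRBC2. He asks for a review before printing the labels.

His gating is sound, but both labels are unsafe. Staining only TRBC1 commonly yields artefactual dim signal, and roughly two-thirds of dim neoplasms actually carry TRBC2. Some negative tumours stain for neither isoform.

He should keep his gates, stain both isoforms in one tube beside a normal control, and assign a type when it exceeds 85% of at least 200 events. Tumours that stay dim or double-negative need cytoplasmic staining for both. Until then, he should catalogue the weak and negative samples as "isoform undetermined".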